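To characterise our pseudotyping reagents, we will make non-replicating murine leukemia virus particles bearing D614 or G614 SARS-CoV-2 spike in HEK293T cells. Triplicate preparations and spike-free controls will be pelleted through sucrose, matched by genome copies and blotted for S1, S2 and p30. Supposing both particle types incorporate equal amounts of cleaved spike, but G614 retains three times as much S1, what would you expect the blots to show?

I'll work out what each band counts. The p30 band reports capsid, so matching genome copies should give similar p30 signals, provided packaging is similar. I see no reason for a single spike substitution to alter genome packaging. S2 is anchored in the membrane and stays behind when S1 leaves, so it reports how much cleaved spike was incorporated. S1 is attached noncovalently, so its band reports how much has stayed on.

My first concern is that murine leukemia virus is a stand-in. It buds mainly at the plasma membrane and lacks the coronavirus M, E and N proteins, whereas SARS-CoV-2 assembles at internal membranes. Spike density and processing could therefore differ from those of authentic virions. That would matter for extrapolating the numbers, but the aim here is to characterise these reagents, and the supposed incorporation and retention already refer to them. It doesn't change the prediction.

I also wonder whether shed S1 could reach the pellet and hide the difference. A substantial fraction would have to come through, yet soluble S1 sediments far more slowly than particles and should mostly remain above the sucrose. Handling might release a little more S1 from the particles, but a cold spin is unlikely to shift a threefold difference much.

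I would expect the G614 lanes to show about three times the S1 signal of the D614 lanes, with approximately equal S2 and p30, assuming unsaturated bands. Both S1:S2 and S1:p30 should thus be about threefold higher for G614, while S2:p30 stays unchanged. Spike-free controls should show comparable p30 and no specific S1 or S2. Any uncleaved spike will run as a separate, higher band and should be kept out of those ratios. That pattern would indicate better S1 retention at equal incorporation of cleaved spike.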